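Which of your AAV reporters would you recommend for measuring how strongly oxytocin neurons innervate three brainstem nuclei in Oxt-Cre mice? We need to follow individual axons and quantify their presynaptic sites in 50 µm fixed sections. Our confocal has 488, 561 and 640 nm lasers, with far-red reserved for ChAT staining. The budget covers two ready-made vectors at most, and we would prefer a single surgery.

I would choose a single Cre-dependent vector with the design AAV-hSyn-FLEX-mGFP-2A-synaptophysin-mRuby, confirming current stock and serotype when ordering. Membrane GFP outlines thin axons at 488 nm, mRuby marks vesicle clusters at 561 nm, and far-red stays free for ChAT.

1. Inject about 150 to 250 nl per side into the paraventricular nucleus, favouring its caudal part, where many brainstem-projecting cells lie. AAV8 or AAV9 at 2 to 5 × 10¹² vg/ml is a reasonable start.
2. Allow four weeks for expression. Pilot two or three mice plus a Cre-negative control, check specificity with oxytocin staining, and dilute if axons overlap too much to trace.
3. Image sequentially with a 60× or 63× oil objective and 0.3 µm steps. Report axon length per tissue volume and puncta per axon length in each nucleus, accounting for the number of labelled somata.

If that vector is unavailable, mix FLEX-tdTomato and FLEX-synaptophysin-EGFP of the same serotype in one injection, and count puncta only on double-labelled axons.

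Describe the puncta as putative presynaptic sites, since oxytocin is released from dense-core vesicles, often outside synapses. If you need to amplify mRuby, check the antibody carefully, because common anti-DsRed and anti-mCherry antibodies may not recognise it.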